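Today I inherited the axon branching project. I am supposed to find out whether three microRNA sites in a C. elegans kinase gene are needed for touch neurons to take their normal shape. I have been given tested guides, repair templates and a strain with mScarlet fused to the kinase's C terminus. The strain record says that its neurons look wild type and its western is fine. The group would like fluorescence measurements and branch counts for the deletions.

Every planned mutant would overproduce a fusion whose activity nobody has measured. The record tells me that it is abundant and adequate for normal growth. If mScarlet dulls the kinase a little, I could get brighter neurons with normal axons even though excess native kinase would make them branch.

So I need a second set of edits in untagged worms. I cannot realistically recombine the tag away from its own UTR, which means injecting both strains for each precise single and combined deletion.

The red lines will give me expression, as background-subtracted signal over the parent's in the same neuron and stage. The untagged lines will give me the verdict on branching. After trying a few temperatures, I'll count branches in everything, parents included, using the same neuronal marker.

If RT-qPCR shows matching changes but tagged axons branch less, I'll suspect mScarlet and compare a direct substrate's phosphorylation in the parents. If nothing branches, I'll remove a parallel repressor before dismissing the sites. The precedent is thin, so my tag may be harmless, and a moderate allele behaving alike in both backgrounds would reassure me.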